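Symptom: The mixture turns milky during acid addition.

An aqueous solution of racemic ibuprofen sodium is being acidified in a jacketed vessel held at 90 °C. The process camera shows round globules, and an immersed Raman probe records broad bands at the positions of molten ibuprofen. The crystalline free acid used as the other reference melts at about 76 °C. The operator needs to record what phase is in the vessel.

A match to the melt can mislead when droplets are cool enough to crystallize, because a polymorph missing from the references may share the melt's band position and stay round. Here, however, the spectra are collected inside the vessel at 90 °C, well above the melting point of ibuprofen's stable crystal, so crystals will not persist. Subtract the aqueous background, compare with the melt as usual, and record the globules as liquid ibuprofen-rich oil. No separate test for crystallinity is needed. The assignment applies while the batch remains at this temperature.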